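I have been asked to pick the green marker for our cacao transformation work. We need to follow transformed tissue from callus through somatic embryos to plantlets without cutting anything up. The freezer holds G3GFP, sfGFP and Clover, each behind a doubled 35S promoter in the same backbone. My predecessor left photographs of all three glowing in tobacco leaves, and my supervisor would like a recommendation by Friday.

Those photographs tell me that the constructs work. I need to know what will be visible months later, and even callus cannot tell me that. In cotton, all three start bright, but G3GFP turns pale in somatic embryos while sfGFP and Clover stay strong. They share a promoter, so general promoter inactivity cannot be the explanation.

That evidence is qualitative, from one cultivar, and G3GFP works in other crops. I will have to check cacao myself.

I will regenerate several independent lines per construct, plus empty-vector controls. At fixed settings, I will photograph callus, embryos of matching stage and young leaves. After subtracting the control background for each tissue, I will divide each candidate's brightness by that of sfGFP, my provisional reference.

A ratio that drops across lines after differentiation points to the variant. If everything dims together, I will look into the promoter or tissue. Dim material gets PCR and a western blot before I call it negative.

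On Friday I will propose sfGFP, subject to seeing it in embryos.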